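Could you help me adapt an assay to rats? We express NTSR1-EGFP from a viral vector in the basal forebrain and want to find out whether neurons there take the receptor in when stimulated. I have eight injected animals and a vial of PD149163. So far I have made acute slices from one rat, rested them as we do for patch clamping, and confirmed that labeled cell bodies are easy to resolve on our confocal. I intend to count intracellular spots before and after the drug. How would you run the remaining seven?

The most important change is to rest your slices in the reversible antagonist SR48692, removing it only when each slice goes onto the microscope. Cutting probably liberates stored neurotensin. With a patch-clamp recovery, healthy neurons may therefore have internalized receptors already, which inflates your "before" count and leaves fewer for the drug to move.

1. Prepare carbogenated cutting solution with (mM) 87 NaCl, 75 sucrose, 25 NaHCO₃, 25 glucose, 2.5 KCl, 1.25 NaH₂PO₄, 0.5 CaCl₂ and 7 MgCl₂. Section at 250 μm and 4 °C.
2. Give the slices 30 minutes at 33 °C in that solution, then keep them at room temperature. Have 1 μM SR48692 present for the entire hold. Including it during the warm period is sensible, though the best timing is unknown.
3. Move one slice into drug-free, carbogenated ACSF at 31–34 °C, made with (mM) 125 NaCl, 25 NaHCO₃, 25 glucose, 2.5 KCl, 1.25 NaH₂PO₄, 2 CaCl₂ and 1 MgCl₂.
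4. Record a baseline stack and add 10 μM PD149163. This high concentration can drive uptake despite leftover antagonist.
5. Repeat the stack every 15 minutes for an hour, scoring vesicle-sized spots against that slice's baseline, which will not be zero.
6. Include slices given no agonist and slices that never leave antagonist. Their counts should hold steady or dip, with stimulated slices pulling away by about 15–30 minutes.
7. After each run, replace parts that touched agonist. Wash parts that touched antagonist with 70% ethanol followed by water.

These settings come from mouse midbrain, and even there the advantage is only qualitatively established. Use your next rat to compare agonist responses with and without pretreatment. If pretreated neurons have crisp outlines but respond sluggishly, extend the washout. Be cautious about extracting potency or onset rates, because lingering antagonist could shift both.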